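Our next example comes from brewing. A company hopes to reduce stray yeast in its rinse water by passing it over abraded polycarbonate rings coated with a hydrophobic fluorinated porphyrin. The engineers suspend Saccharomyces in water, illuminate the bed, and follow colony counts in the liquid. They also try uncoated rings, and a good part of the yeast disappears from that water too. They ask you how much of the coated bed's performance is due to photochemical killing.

Resist deducting the uncoated loss. It belongs to a surface that the coating has covered. A hydrophobic fluorinated layer can almost abolish cell loss to rough plastic, in which case that deduction shortchanges the photochemistry.

Ask for coated rings in the dark. The full design is coated and bare rings, each lit and dark, in triplicate or more, with roughness, packing, aeration, temperature and timing matched. Convert each run to L = log10(starting count / final count). Take lit minus dark for the coated rings, and from that subtract lit minus dark for the bare rings, which measures light or heat damage. We are assuming independent losses.

If the dark coated bed removes almost nothing and the bare runs agree, essentially the whole reduction counts as photosensitized. Report the bare loss separately.

Will yeast behave that way? The evidence comes from one bacterial strain on one coating, so you must measure it. If the dark coated loss is substantial, or light might promote sticking, recover and plate the attached yeast and compare total survivors.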